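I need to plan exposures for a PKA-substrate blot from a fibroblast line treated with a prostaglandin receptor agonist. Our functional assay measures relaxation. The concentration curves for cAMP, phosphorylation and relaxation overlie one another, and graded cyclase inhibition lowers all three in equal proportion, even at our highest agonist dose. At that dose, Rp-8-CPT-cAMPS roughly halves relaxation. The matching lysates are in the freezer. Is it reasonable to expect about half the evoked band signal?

A hasty answer would predict a much larger loss on the blot than in relaxation, and your data give no reason for that. Such a gap arises when a function runs on a small, saturated PKA pool and can stay intact while bulk phosphorylation falls. Your curves coincide, and reducing cAMP synthesis lowers both readouts in step at the dose you are using. Relaxation has no spare signal to hide behind, so go ahead and expect about half.

Load equal protein from basal and stimulated cells, each with and without antagonist. Include a twofold dilution series of the stimulated lysate, and choose an exposure at which the strongest lane remains in the linear range. Normalize to total protein and subtract the matching basal signal. Inhibition is then 1 − (evoked signal with antagonist)/(evoked signal without antagonist).

The inhibited lane should lie roughly midway between the basal and stimulated lanes. Report the measured value with its variation across independent cultures. You need no further pathway experiments to run this blot.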